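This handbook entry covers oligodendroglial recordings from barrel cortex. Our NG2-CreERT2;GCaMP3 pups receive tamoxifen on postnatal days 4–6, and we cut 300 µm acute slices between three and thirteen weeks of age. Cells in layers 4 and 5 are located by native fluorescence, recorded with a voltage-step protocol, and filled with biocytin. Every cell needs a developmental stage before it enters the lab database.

The usual shortcut is to score linear, CC1+/NG2− cells as mature, but differentiating cells look the same by those measures. GCaMP3 also fades during maturation, making them the likelier catch even in our oldest mice.

1. Enter such cells as "differentiating (putatively premyelinating)" by default, and record the selection method, because it shapes the sample.
2. Enter rectifying, NG2+/CC1− cells with sodium currents as precursors, since these features precede differentiation.
3. Include myelin basic protein (MBP) in the staining. Use 1% Triton and four nights in primary antibody so that it penetrates.
4. Require stained myelin at the cell's depth before scoring it negative, since failed staining also looks blank.
5. Examine confocal planes about 0.3 µm apart, because projections superimpose unrelated myelin. Change the entry to "myelinating" when filled processes run into MBP+ sheaths.
6. Compare your recorded stages with anti-GFP-stained sections, because cells missing from recordings may still be in the tissue. This also tests the fading, which has been described only qualitatively and should not be assumed for other reporters.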